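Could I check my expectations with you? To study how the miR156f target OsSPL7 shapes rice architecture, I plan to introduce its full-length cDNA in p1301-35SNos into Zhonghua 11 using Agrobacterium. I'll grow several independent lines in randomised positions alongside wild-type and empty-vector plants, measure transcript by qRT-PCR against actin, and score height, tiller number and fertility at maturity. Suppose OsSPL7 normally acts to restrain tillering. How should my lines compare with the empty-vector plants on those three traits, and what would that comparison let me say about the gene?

Reading a gene's function from 35S overexpression works best when extra product simply does more of its usual job and is harmless elsewhere. The promoter was characterised largely in dicots using inert reporters, so it is worth asking whether OsSPL7 in rice is as forgiving.

You might get too little expression, because 35S is weaker in cereals and your cDNA retains its miR156 target site. That will probably soften the phenotype in some lines, especially in seedlings, where miR156 is abundant. However, 35S does work in rice, and miR156 declines with age, so I would not expect it to cancel the effect.

The larger concern is too much activity in the wrong place. SPL proteins are dose-sensitive transcription factors, normally confined by both their promoters and miR156, and they influence phase change and panicle development as well as tiller production. A modest increase can give fewer, sturdier culms, but sustained ectopic expression can also curtail vegetative growth and disturb panicle formation. Even a severalfold excess could matter, and 35S can readily supply that where native expression is low. Your empty vector controls for transformation and tissue culture, while qRT-PCR confirms transcript, but neither distinguishes normal function from the effects of misexpression.

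I would therefore expect fewer tillers than in the empty-vector plants, with strongly expressing lines probably also shorter and less fertile, possibly too sterile to maintain. Weak lines may look nearly normal. The height and fertility predictions are less certain, since neither follows from restraint of tillering alone. The comparison would show that excess OsSPL7 can suppress tillering, but stunted plants with few tillers would not establish its normal role, or show that it normally limits height or fertility. Keep the mild lines, score the primary transformants in case they set no seed, and add a knockout or knockdown, which should tiller more unless related SPL genes compensate.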